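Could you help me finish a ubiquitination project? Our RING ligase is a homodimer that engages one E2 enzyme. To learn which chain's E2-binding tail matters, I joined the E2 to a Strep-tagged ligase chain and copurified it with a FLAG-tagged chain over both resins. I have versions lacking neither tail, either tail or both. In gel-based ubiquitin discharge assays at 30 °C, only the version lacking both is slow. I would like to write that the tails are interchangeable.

First, establish whether each single-tail mutant is still one complex at 30 °C. Warm all four preparations in discharge buffer for the length of a reaction, then run size exclusion with multiangle light scattering at that temperature. Require a single species with the mass of one fusion plus one FLAG chain. Free ligase dimer, or material near double the expected mass, fails the test.

The reason is that E2 contacts may help retain the FLAG chain. Cutting the tail from the fusion can release that chain even with the dimerization surface untouched. It then forms normal two-tailed ligase, which could drive discharge from other molecules and make unequal tails seem interchangeable.

Next, repeat the time courses promptly with cold, freshly gel-filtered protein, alongside E2 alone and E2 mixed with ordinary ligase. Also add increasing amounts of ordinary ligase to the tailless fusion complex, since rescue by released dimers is only a hypothesis until tested.

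Compare the single mutants directly if both stay whole without swapping chains. If only one survives, you can say that its remaining tail suffices, but interchangeability is unproven.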